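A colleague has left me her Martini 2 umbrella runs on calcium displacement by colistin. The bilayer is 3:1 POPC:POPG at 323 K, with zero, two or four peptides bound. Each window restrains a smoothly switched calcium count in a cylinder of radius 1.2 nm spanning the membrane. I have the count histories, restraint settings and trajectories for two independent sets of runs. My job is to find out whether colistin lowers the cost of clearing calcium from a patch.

Martini 2, calcium and colistin together remind me of a problem with lipopolysaccharide membranes. There, depletion can freeze the sugar-rich headgroup region with its ions and water, and peptide brings the onset forward, so each window needs a mobility check before profiles are compared. But this bilayer is POPC and POPG, far above its melting transition. It has no LPS core to freeze, and I can use the ordinary analysis.

1. I'll confirm that all three loadings use the same cylinder and switching function, so that a given count N means the same thing throughout.

2. I'll plot the count against time in each window, discard the initial relaxation and estimate the autocorrelation time of what remains.

3. I'll check that neighbouring histograms overlap. Any gap gets an additional window.

4. I'll reconstruct the profiles with the weighted histogram analysis method, using her recorded restraint centres and force constants. Then I'll convert the axis to density, ξ = N/(πr²), and set each minimum to zero.

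5. I'll compare the first and second halves of the retained data, and then the two independent sets. Windows that drift or disagree need more time.

6. Around each minimum, I'll fit F = k(ξ − ξ₀)² + c over a consistent width. That gives me the preferred density ξ₀ and the stiffness k. I'll also read off the cost of reaching one common low density, since colistin could shift the minimum as well as alter the curvature.

7. I'll estimate uncertainties by bootstrapping blocks longer than the autocorrelation time, repeating the reconstruction and fit for each resample.

If the stiffness and clearing cost fall with loading by more than their uncertainties, I'll report that colistin eases calcium displacement in this model bilayer. If they rise or stay level, I'll report that just as directly.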